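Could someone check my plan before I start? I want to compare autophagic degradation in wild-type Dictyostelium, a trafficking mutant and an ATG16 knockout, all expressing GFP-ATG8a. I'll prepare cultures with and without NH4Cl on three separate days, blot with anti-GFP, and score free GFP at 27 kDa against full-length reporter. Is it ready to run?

Best answer: You're reading a process through one of its consequences, which undercounts if that consequence needs something the process may not supply. Drug screeners meet this when stem-cell-derived heart cells activate enlargement genes but don't visibly enlarge.

For your kind of blot, the trouble arises with tandem RFP-GFP-ATG8a. There, GFP must also be parted from RFP, and in NH4Cl-treated Dictyostelium the two can remain joined at about 54 kDa. Scoring free GFP then gives almost nothing in any strain and masks real defects.

Your construct, though, has a single fluorescent tag. Once ATG8a is removed, there is no partner for GFP to stay attached to, so free GFP is the right product. Go ahead as written, measuring the 27 kDa and full-length bands and comparing identically treated strains.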